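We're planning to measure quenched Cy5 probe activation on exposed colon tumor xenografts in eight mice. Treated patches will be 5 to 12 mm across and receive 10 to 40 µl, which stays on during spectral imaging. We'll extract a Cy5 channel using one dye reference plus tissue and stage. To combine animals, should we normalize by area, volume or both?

Best answer: Look at the numerator first. Your unspent reagent remains in the picture, and stray light counted as signal is an added term that division won't remove. In flow cytometry, a fluorescent inhibitor can make reporter-negative cells score positive, however many replicates you average. Your intact probe also emits, so deeper pools will masquerade as more active tumors.

Its spectrum can be offset from the activated one, so unmix it in its own right. Use freshly applied probe on skin as the intact reference and tumor at peak activation, about 30 minutes in, as the activated one, each minus its autofluorescence. The offset isn't established for all probes, so make sure it is larger than the scatter between repeats. Then sum only the activated component, subtract its pre-probe value, and divide by both treated area and applied volume.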